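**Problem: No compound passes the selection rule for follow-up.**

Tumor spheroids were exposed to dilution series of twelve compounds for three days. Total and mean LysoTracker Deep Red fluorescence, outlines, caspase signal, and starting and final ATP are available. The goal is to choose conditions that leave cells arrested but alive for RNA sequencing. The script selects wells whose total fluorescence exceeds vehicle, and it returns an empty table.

**Cause:** The rule points in the wrong direction. Deep Red marks a spheroid's viable outer tissue. Arrested spheroids may be slightly brighter per pixel, but they are smaller than controls, so their total is lower. Requiring an increase discards the conditions you want.

**Remedy:** Select from the declining part of each curve.

1. Divide total fluorescence and ATP by their vehicle values, and confirm that they fall together. Their EC50 values should usually lie within twofold.
2. Locate the dose where final ATP equals starting ATP, and use it as a provisional ceiling.
3. At or below that ceiling, choose doses with reduced total fluorescence, preserved mean fluorescence and little caspase signal. If the curve has two steps, look on the shelf between them.
4. Reject disintegrating spheroids, for which perimeter²/(4π × area) rises well above one.

**Limits:** These criteria suggest arrest but do not establish senescence. They rest on few models and short treatments, so favor ATP where the curves disagree, especially if a compound acts on lysosomes.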